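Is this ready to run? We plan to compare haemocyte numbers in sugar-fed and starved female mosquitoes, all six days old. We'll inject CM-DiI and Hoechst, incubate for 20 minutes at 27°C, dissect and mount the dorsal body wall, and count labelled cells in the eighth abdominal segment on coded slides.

You're cutting tissue that has been exposed to dye, which can matter because damaged tissue may take up a label and outshine its neighbours. With CM-DiI, disrupted flight muscle does exactly this, so haemocytes in the thorax and first abdominal segment get missed unless they're counted in the intact mosquito.

For that to spoil a count, though, the glowing fibres must lie close to the cells. The eighth segment is at the far end of the abdomen, where dissected and intact preparations give similar numbers.

So yes, it's ready. Dissect and mount the dorsal wall as usual, use the same segment boundaries in both feeding groups, and count the labelled cells with nuclei.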